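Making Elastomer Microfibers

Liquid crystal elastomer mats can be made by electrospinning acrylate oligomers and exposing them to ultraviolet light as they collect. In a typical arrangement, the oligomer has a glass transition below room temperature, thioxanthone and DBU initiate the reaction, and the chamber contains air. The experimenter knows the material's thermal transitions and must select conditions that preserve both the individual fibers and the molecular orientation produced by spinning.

The deposited fibers never turn glassy, and oxygen slows the only reaction that can set them. A cool collector, though it slows flow, may thus leave them uncured long enough to coalesce and relax. Start instead with the collecting surface near 50 °C, below the uncured clearing point, and use generous initiator loadings for rapid gelation. Quicker curing appears to outweigh quicker flow, which can benefit both shape and orientation. Because support is narrow, compare warmed and unheated collection yourself, using electron and polarized microscopy after a dichloromethane wash.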